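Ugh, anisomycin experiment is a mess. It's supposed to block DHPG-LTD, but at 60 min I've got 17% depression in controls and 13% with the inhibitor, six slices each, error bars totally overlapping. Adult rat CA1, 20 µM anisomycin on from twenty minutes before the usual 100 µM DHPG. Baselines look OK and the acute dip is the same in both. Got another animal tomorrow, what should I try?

I'd spend tomorrow getting bigger control LTD. With only 17% depression and six slices each, you could easily miss a substantial block.

Weak induction is my first suspect. Check which DHPG you have, since 100 µM racemic contains only 50 µM of the active form and gives roughly half-maximal LTD in adult rat CA1. Try fresh 300 µM racemic or 150 µM (S)-DHPG for ten minutes, aiming for at least 25 to 30% depression. Match dorsoventral position between groups too, because dorsal slices depress less than ventral ones.

Next come slice conditions, since translation is sensitive to temperature and disturbed after cutting. Allow at least three hours' recovery and record at 30 to 32 °C, measured in the bath. Rundown could also contribute a drop that anisomycin won't block, so follow one slice without DHPG.

Bad anisomycin is less likely, and your dose and lead time are standard. Make fresh stock, keep it on throughout, and match the vehicle. The unchanged acute dip is expected.

Run two controls first. If they reach about 25%, interleave vehicle and anisomycin, adding anisomycin alone if time allows. Follow them for 90 minutes, when a late block may be clearer, and repeat across several rats. If controls stay small, try a new DHPG lot.

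If robust LTD survives, try 60 µM cycloheximide and confirm inhibition by puromycin labelling. DHPG-LTD doesn't always require protein synthesis, so your result could be real.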